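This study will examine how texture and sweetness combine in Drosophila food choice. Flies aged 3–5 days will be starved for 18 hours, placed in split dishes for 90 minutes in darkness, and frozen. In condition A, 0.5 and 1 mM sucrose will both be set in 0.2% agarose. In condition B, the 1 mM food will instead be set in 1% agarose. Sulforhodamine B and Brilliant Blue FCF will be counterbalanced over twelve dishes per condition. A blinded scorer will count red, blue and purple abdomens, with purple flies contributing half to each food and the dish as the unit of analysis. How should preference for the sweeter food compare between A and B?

Flies assess sugar through taste neurons and firmness through labellar mechanosensory neurons, whose activity can suppress the response to sweetness. Abdominal colour records which food they ate. In A, only sweetness differs, whereas in B a modest twofold sugar advantage is set against a considerably firmer gel.

For each dish, preference will be the number of flies with the 1 mM colour plus half the purple flies, divided by all coloured flies. A liking for one dye could sway individual dishes, but it would have to follow the sweeter food differently in A and B to explain the comparison. Counterbalancing prevents that, and darkness removes visual cues.

Preference for the sweeter food should therefore be above 0.5 in A and lower in B. Whether it merely weakens or falls below 0.5 depends on how strongly firmness offsets the extra sugar. We will compare the twelve dish scores per condition and read a lower mean in B as evidence that firmer texture reduces the appeal of sweeter food.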